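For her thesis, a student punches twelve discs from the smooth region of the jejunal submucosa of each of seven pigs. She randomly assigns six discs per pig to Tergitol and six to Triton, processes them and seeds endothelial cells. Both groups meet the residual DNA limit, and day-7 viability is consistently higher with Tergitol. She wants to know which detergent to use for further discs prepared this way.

**1. When can sampling reverse such a ranking?**

It can happen when one detergent receives smooth tissue and the other wrinkled tissue, as after lengthwise halving. Smooth tissue can support much higher endothelial viability even when routine checks match.

**2. Does that apply here?**

No. Every disc came from the smooth region and was assigned randomly, so both detergents received comparable material.

**3. How should she proceed?**

She should run the ordinary paired analysis, averaging discs per detergent within each pig and subtracting Triton from Tergitol. If the confidence interval for the mean difference lies above zero, she can choose Tergitol.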